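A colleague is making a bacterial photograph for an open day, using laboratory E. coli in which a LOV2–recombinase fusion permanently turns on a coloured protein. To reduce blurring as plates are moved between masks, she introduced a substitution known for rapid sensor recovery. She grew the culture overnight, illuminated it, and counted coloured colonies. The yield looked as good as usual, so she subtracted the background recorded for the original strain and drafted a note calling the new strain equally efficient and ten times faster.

Neither claim follows yet. The main gap is an unlit culture of the new strain. Substitutions that retune recovery frequently harm the switch, so higher background is the safer assumption. Her coloured colonies could descend from cells that recombined overnight, in which case the photograph would be fogged everywhere.

She should grow both strains for the same time at one temperature, with lit and foil-wrapped portions, and preferably add a few alternative mutants. After measuring the highest attainable conversion, she should list each dark fraction alongside (light − dark)/(highest conversion − dark). A strain that leaks or ignores light should be set aside.

The speed claim was borrowed from the isolated sensor, and a working fusion may keep little of that gain. She can test it with 10-second and 60-second pulse periods at 10–50% illumination. Falling behind the parent only when the gaps are long supports faster shutoff. Falling behind everywhere suggests reduced enzyme activity.

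Not every laboratory sees these problems, and the evidence is slim, so her own plates should decide.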